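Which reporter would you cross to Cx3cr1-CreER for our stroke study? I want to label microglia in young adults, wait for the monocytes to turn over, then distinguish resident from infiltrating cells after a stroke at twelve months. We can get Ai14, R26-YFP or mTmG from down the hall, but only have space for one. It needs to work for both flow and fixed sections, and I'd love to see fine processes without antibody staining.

I'd take mTmG. Its membrane GFP outlines fine processes without staining, works well in flow, and is less prone to tamoxifen-independent recombination than Ai14. Ai14 is brighter but leaks substantially with Cx3cr1-CreER, which blurs your labeling window over a year. R26-YFP leaks little, but usually needs anti-GFP to show processes.

Give tamoxifen at 75 to 100 mg/kg daily for five days at about eight weeks, and keep the driver heterozygous because it replaces Cx3cr1. Before the stroke, confirm that blood monocytes are GFP-negative, and age a few oil-only mice to measure leak. Long-lived perivascular and meningeal macrophages will also stay labeled, so separate them by location and CD206.

To preserve native fluorescence, perfuse with 4% paraformaldehyde, postfix for four to six hours, and cut 30 to 50 micron frozen sections. For flow, gate on CD45 and CD11b, then separate GFP-positive residents from Tomato-only infiltrating cells. Include aged, injured Cre-negative tissue, because lipofuscin and infarcts both autofluoresce.

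Check which driver you have before crossing. The Littman version also expresses EYFP, which overlaps with GFP and appears in Cx3cr1-positive infiltrating cells. With that line I'd choose Ai14 and rely on the leak controls, unless you can separate GFP from YFP spectrally. The Jung version has no such conflict.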